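Negatively selected T cells from CD47-deficient mice carry extra NK cells

Pan-T negative selection of mouse spleen lets immature NK-lineage cells through, and preparations from CD47-deficient mice contain more of them than wild-type preparations. A knockout spleen holds roughly one to two million such cells before selection. Plating equal total counts therefore compares different cell mixtures. By default, stain both genotypes for T and NK markers, plate by T-cell number, and gate the readout on T cells.

These cells escape because they lack CD49b, CD11b and B220, the markers through which the cocktail removes NK cells. They express NK1.1 and CD122, but a CD49b (DX5) stain misses them.

NK1.1+ cells also divide within two days in anti-CD3/CD28 cultures, more so in knockout cultures, so a bulk proliferation signal includes them. T-cell-derived IL-2 is one possible driver, although some dividing cells could be NKT cells responding directly to anti-CD3. Purified knockout NK-lineage cells proliferate more than wild-type ones in IL-2 or IL-15, so their own stronger response is the likely reason for the extra division. The mixed cultures are not a like-for-like comparison, however, and different starting mixtures or cytokines from knockout T cells could contribute.

1. Before dye labeling, sample every preparation. Include unfractionated spleen to position the NK gate.
2. Block Fc receptors and stain for viability, CD3, CD4, CD8, NK1.1 and CD122.
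3. Record CD3+ cells, CD3−CD4−CD8− cells and their NK1.1+ subsets as fractions of live singlets.
4. Calculate the live cells to plate as the desired T-cell number divided by the CD3+ fraction.
5. Restain at harvest and measure dye dilution within NK1.1-negative CD4+ and CD8+ cells, since stimulation lowers surface CD3.

These steps equalize T-cell input and exclude the contaminants' own signal, but leave any effects on neighboring T cells. If contaminants are substantial or unequal, run kit-isolated and further-purified cells side by side at equal T-cell numbers, and credit T cells only with a difference that survives purification. Try sorting CD4+ and CD8+ cells first, because the alternative, anti-NK1.1 depletion, also removes NKT cells and spares NK1.1-negative precursors.

Real T-cell differences can coexist with carryover. Where contaminants are few and similar, the kit with a gated readout is enough.

This holds for uninfected germline Cd47−/− C57BL/6 mice and the Miltenyi Pan T Cell Isolation Kit II. The splenic NK excess can reverse during viral infection. Check carryover before trusting purity with infected mice, CD47 knockdown, other cocktails or other strains, using NKp46 and CD122 in strains that lack NK1.1.

Make it routine to stain both genotypes after isolation and at harvest, plate equal T-cell numbers, and report proliferation from the T-cell gate.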